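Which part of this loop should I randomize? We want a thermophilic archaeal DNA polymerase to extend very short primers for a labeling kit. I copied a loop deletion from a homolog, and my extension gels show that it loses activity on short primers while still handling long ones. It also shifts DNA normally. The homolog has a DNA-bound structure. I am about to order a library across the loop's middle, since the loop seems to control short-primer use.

Before buying that library, find out whether the middle matters. Your deletion may have clipped a single ordered residue at the loop's base that holds the primer in place. A gel shift can miss that loss, and long primers may tolerate it.

Project your two cut sites onto the homolog's structure and look for DNA contacts, particularly from arginine or lysine. Build a smaller deletion within the variable, disordered stretch that keeps them all. Also put just the suspect residue back into your existing mutant, and separately replace it with alanine in wild type. If no candidate emerges, trim the deletion from one side at a time.

Run roughly thousandfold enzyme titrations on the short primer and compare the doses giving matching extension. If the smaller deletion and add-back work but the alanine mutant is weak, your phenotype came from the hinge and gives no reason to target the middle. If folded mutants with intact hinges stay weak, the body probably contributes. Test its conserved positions in combination, because they can cover for one another.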